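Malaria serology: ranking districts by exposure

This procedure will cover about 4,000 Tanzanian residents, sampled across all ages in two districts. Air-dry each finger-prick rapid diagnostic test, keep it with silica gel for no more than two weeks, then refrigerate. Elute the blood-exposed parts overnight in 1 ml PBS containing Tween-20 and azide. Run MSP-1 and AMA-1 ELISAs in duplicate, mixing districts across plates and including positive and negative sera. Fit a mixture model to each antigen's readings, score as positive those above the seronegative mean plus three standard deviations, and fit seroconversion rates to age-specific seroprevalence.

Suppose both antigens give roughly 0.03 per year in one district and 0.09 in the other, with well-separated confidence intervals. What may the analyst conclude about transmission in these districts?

The first thing I'd weigh is antibody recovery. A rapid test holds only a few microlitres of blood and may release less IgG than a filter-paper spot. However, elution into 1 ml gives a serum dilution of very roughly one in several hundred, which is a workable range for these ELISAs, and IgG keeps well when dried with desiccant for a fortnight and then refrigerated. Your cutoff also comes from the same eluates, so it largely moves with any general drop in signal. Some weak positives could be missed, lowering both rates somewhat, but creating a threefold gap would take a large loss confined to one district. Ignoring seroreversion, your rates imply roughly 26% versus 59% seropositive at age ten, so more than half the positive children in one district would have to be missed. With common handling and mixed plates, that is implausible.

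The other consideration is the period being measured. These antibodies persist for years, so a single rate fitted across all ages averages over past exposure and could obscure a recent decline. To reverse the present ranking, transmission in the higher district would have had to fall by more than about two-thirds relative to the other. Nothing you describe suggests that, and a sustained fall would appear in your own data as young children lying below the fitted curve.

The analyst can conclude that the district at 0.09 per year has had substantially higher malaria exposure, and so higher transmission, with seronegative residents converting about three times as fast. Agreement between MSP-1 and AMA-1 makes a quirk of one antigen unlikely. I'd report the threefold figure as a ratio of seroconversion rates over the years reflected in the sample, since infectious bites and clinical cases need not scale in exact proportion. The ranking stands, and using rapid tests as the blood source doesn't undermine it.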